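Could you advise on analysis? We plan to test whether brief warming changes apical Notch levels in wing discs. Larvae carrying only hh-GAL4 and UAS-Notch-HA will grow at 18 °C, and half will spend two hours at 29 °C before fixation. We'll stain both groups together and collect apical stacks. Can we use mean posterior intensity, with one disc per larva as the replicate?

Staining variation is the first thing people will query, and processing the groups together addresses it.

Your temperature shift does resemble a short induction, where averaging can mislead. Just after a repressor is removed, only scattered cells may show the product, probably because they escape at different times. Two hours after release from Gal80ts, tagged Notch occupies isolated cells and lies in perinuclear endoplasmic reticulum, so an apical average could miss it.

That requires expression to have been held off beforehand, and your larvae have no Gal80ts. Their posterior cells have been making tagged Notch for days, so both groups begin with an established membrane pool. Go ahead with the compartment mean. Keep the imaging depth and settings constant, subtract anterior background, and compare the groups using one value per larva.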